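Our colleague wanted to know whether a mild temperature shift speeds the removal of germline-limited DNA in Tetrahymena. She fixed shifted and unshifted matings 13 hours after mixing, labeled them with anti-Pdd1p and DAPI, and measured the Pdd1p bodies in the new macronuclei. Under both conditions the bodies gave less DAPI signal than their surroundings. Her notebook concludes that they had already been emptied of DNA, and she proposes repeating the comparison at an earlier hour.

The images do not show that the bodies are empty. These structures normally look faint with DAPI, even while an anti-DNA antibody stains them intensely and fluorescence in situ hybridization (FISH) finds germline-limited DNA collected there. Most likely they are rich in DNA that binds the dye poorly. The reason is unknown and there is no established correction, so even propidium iodide would need validating against the antibody.

She should redo both conditions as follows.

1. Fix at about 12–14 hours and select cells with discrete Pdd1p foci. Run a short time course at each temperature, since the bodies are ordinarily mostly gone by 15–18 hours.
2. Make a sequence-independent antibody to double-stranded DNA the principal label. Add anti-Pdd1p from a different host, and retain DAPI for comparison.
3. Vary antibody concentration and permeabilization until the contrast between bodies and nucleoplasm settles. Bright rims alone may mean poor penetration.
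4. Trace bodies on single confocal sections using only Pdd1p. Fill holes in any DAPI nuclear mask so that the bodies are retained.
5. Using the same regions for antibody and DAPI, compute R = (mean body intensity − background) / (mean nucleoplasm intensity − background). Report both, expecting values above and below 1, respectively.
6. Verify that the antibody signal is lost with DNase and survives RNase. Leave out the anti-DNA antibody on one slide to check for bleed-through or cross-reaction from the Pdd1p stain.
7. On parallel slides, perform FISH for a repeated eliminated element, then immunostain Pdd1p.

This is suggested practice based on qualitative imaging. Antibody binding depends on accessibility and DNA conformation, so R describes relative staining. FISH overlap establishes that the element is present, but reveals neither total DNA nor whether it has been excised. Any claim about excision timing needs a separate assay.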